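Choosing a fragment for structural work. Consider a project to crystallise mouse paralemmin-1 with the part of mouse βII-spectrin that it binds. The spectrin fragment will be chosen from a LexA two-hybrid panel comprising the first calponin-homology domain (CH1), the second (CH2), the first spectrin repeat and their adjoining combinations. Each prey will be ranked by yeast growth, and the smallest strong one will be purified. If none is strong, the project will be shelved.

A quick reading of this panel could shelve a worthwhile project. Its preys all begin at domain boundaries, so those containing CH2 all retain its first helix, which can suppress the signal. Residues 1–411 give no signal with paralemmin-1, and 169–411, without CH1, give a weak one. The strong signal appears with 185–411, which starts after the helix.

The panel should therefore include 185–411 beside 169–411, together with 231–349, which is shorter and works almost as well as 185–411. Run each against the bait and the empty bait vector, rank growth across a 3-aminotriazole series, and compare prey levels by immunoblot.

The reason for the improvement is unsettled. The helix may help hide the site, but the cut might instead expose a surface that native spectrin never presents. For a structure, that makes it worth seeking binding with intact protein too, although a negative would not exclude it, because the site may be masked or extraction may disrupt the complex.

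Keep the project going, and take 185–411 and 231–349 into purification trials.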